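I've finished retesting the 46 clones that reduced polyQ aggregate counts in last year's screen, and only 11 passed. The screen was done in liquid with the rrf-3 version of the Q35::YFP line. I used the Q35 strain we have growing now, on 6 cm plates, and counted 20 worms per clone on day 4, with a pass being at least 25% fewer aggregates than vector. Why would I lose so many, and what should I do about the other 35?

My best bet is that the Q35 strain you have growing lacks the rrf-3 mutation, so you retested with weaker RNAi. The standard line, AM140, has normal RNAi sensitivity, and many clones that work in rrf-3 do little in that background. Check the strain record and PCR for the deletion, usually pk1426.

The switch from liquid to plates is next, because it changes RNAi induction, feeding and growth rate. Aggregates rise steeply with age, so check that day 4 means the same stage in both assays. Some original hits will also have been noise, especially if the screen was run once, and real ones usually shrink on retesting. A clone with a true 25% effect will miss your cutoff about half the time.

Don't discard the 35 yet. Plot their counts as a percentage of vector. A cluster at 10 to 20% fewer aggregates suggests weakened real effects, while a spread around zero could mean either false hits or failed knockdown. Flag any with clearly more aggregates than vector, since an occasional hit may reverse when knockdown is shallower or reaches fewer tissues.

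Then thaw the screening strain and run the 35 in both strains side by side on plates, with vector, a few of your 11, and GFP RNAi, which also targets YFP, as a knockdown control. Use synchronised worms and fresh plates with 1 mM IPTG, and stay at 20°C, since rrf-3 becomes sterile at 25°C. Count 20 to 30 worms blind in each of three independent runs. If that's too much, start with the ten strongest from the screen.

Keep clones that repeat only in rrf-3 as candidates needing stronger knockdown. If one reliably goes opposite ways, dilute it with vector bacteria in rrf-3 to see whether weaker knockdown flips it. Give those that do nothing in either strain one try in the original liquid format, then drop them. Sequence everything you keep, including the 11, and check body size and overall YFP brightness, because slow growth or lower transgene expression also gives fewer aggregates.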